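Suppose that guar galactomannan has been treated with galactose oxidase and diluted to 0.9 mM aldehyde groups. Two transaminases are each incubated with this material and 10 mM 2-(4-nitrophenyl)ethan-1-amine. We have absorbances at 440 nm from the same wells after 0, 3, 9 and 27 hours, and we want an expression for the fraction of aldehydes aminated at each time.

The colored species here is a solid, formed when deaminated donor reacts with unused donor. Suspended, it scatters light, so absorbance need not track amount. Shaken upside down against clear adhesive film, it instead accumulates as a transparent layer.

Product concentration c in volume V then deposits color proportional to cV/S on film area S. With fixed geometry, blank-corrected absorbance is A = mc + b. Completely reacted pyruvate standards supply m and b up to 1.0 mM, so the estimated fraction is (A − b)/(0.9m).

This requires the entire deposit to remain. Therefore, incubate inverted, read upright, and never replace the film.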